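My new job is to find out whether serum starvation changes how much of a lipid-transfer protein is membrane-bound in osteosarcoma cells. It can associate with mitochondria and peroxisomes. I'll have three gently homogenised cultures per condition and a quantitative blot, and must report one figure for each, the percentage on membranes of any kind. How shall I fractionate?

Flotation through iodixanol is the usual choice, though sorting by density can bring unlike particles together. These two organelles can band closely in a light gradient, yet separate clearly under finely stepped pelleting, probably by size. Laboratories differ on that, so naming the organelle would require checking both sets of markers.

However, I will be adding all the membranes together. Whether they form one band or two, the sum is identical, so resolving them cannot change my answer.

I'll use ordinary flotation, loading each homogenate in dense medium beneath the gradient. Then I'll pool the floated membranes and divide their signal by the total recovered.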